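Seeing that a bacterial surfactant has vanished from culture fluid during extraction, a hasty reader concludes that it is all in the solvent. Yet at the wrong acidity a layer forms between the liquids, probably of proteins that trap the product. Leave that layer behind, and the weighed extract makes a good producer look poor. Any tidying step can carry off the thing being measured.

**Exercise.**

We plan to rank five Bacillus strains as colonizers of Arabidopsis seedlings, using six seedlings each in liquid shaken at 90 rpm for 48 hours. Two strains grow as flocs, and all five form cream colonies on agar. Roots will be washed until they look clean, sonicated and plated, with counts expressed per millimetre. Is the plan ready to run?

**Solution.** Something is thrown away before measurement, and the samples differ in how much of it they have. Whenever that material contains the target, the samples richest in it are shortchanged.

Here the washings correspond to the middle layer, and the plate count to the weighed extract. Floc-forming Bacillus can build biofilms thicker than the root, most of which can shear off, so an excellent colonizer could rank last. Unlike the extraction layer, however, these clumps should not be minimised, because they are part of colonization.

Revise the plan. Washing until clean worsens the bias, so give every root just two slow dips in fresh medium. Photograph spare seedlings before and afterwards. Colonize six more per strain, move each into fresh medium beside a sterile seedling, shake for 48 hours, and count bacteria on the new root. If the two rankings disagree and the photographs show heavy losses, give this transfer ranking more weight.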